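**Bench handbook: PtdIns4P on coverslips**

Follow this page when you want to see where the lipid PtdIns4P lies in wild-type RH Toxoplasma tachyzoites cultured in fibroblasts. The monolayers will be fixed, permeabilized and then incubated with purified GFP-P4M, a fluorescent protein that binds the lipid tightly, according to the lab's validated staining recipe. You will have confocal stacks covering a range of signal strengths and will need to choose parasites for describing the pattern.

People usually pick well-labelled cells, which misleads when living RH tachyzoites express abundant P4M, because it often gathers dense granule secretory cargo into an apical vesicle cluster. Here the probe arrives after fixation, when vesicle traffic has stopped, so the usual choice is sound.

1. Stain by the standard recipe, which keeps coverslips comparable.
2. Set the exposure below saturation, so that neighbouring structures remain distinct.
3. Describe the pattern from clearly labelled parasites, including bright ones, since none contained the probe while alive.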